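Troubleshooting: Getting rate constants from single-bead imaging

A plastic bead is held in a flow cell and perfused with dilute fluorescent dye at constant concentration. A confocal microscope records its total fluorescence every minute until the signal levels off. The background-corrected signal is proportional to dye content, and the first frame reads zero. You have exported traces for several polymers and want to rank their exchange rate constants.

**Check the fitting equation.** Software often defaults to F = Fe[1 − exp(−kt)], where Fe is the plateau signal. Dye enters especially quickly while diffusion layers develop within the bead, even under steady perfusion. The default can therefore overstate k by up to about tenfold and misorder polymers while showing little overall error.

**Apply the minimum fix.** Exclude the zero frame and fit F = Fe − (Fe − F0)exp(−kt), allowing F0 to vary. Retaining that frame drags F0 down and drives k back up.

**Resolve the early rise.** Fit dF/dt = r0·exp(−t/τ) + k(Fe − F)[1 − exp(−t/τ)] by numerical integration from F(0) = 0. Constrain all parameters to be positive. Try several relaxation times τ, starting the initial rate r0 near F0/τ.

**Choose the result.** Accept the fuller model when different starts converge and the early residuals lose their pattern. Use the minimum fix if the fast phase finished before the first exposed frame. Quote both constants when the trace cannot separate the models. An improved fit alone does not establish diffusion as the cause.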